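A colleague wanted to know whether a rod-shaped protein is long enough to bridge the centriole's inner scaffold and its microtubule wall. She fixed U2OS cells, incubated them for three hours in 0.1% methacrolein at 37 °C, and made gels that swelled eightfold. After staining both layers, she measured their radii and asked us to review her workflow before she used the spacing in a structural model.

Most people would divide the spacing by eight and start modelling. However, hours of methacrolein anchoring hold centrioles to roughly fivefold expansion, so the radii would come out about 40% low, and a protein that is too short could appear to fit. She should repeat the preparation with only 7–10 minutes of anchoring, washing promptly in PBS before gelation. Support for that timing is limited, so before modelling she should confirm that expanded tubulin diameter divided by its independently known native diameter equals the gel factor, averaging about 20 end-on centrioles.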